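Iron-regulated genes are used to tell whether bacteria are short of iron. In Vibrio cholerae without efflux pumps, one such gene, hutA, gives a false alarm in rich medium. Stress in the cell envelope turns it up through a separate regulator, while its fellow iron genes remain unchanged.

Fluorescent tracers are used to tell how many drug-carrying droplets enter cells. The tracer DiD, however, glows less when packed with curcumin, and nobody knows why. Droplets containing the drug can thus seem scarcer than they really are.

These cases share a logic, though no mechanism: the variable under test changes the relation between indicator and quantity.

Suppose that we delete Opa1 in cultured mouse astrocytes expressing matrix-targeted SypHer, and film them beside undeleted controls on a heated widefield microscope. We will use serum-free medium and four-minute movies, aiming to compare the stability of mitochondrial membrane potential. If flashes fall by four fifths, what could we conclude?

We would again be trusting an indicator to behave identically on both sides of a comparison. Flashes are pH responses to depolarization, and deletion could weaken them as curcumin dims DiD, making the potential seem steadier than it is. OPA1-null fibroblasts can lose nearly every flash yet depolarize normally. Evidence from different laboratories conflicts, and for astrocytes this is only a suspicion, so we could claim fewer detectable flashes and no more. Calibration can correct the droplets, but it cannot recover a pH change that never occurred. Check as follows.

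1. Titrate TMRM until both groups give a clear signal.
2. Acquire TMRM and SypHer concurrently at 37°C, at least once per second.
3. Select abrupt, reversible losses using TMRM only.
4. Score each for a SypHer rise within about one frame, looking for roughly 90% or more in controls.
5. Report depolarization frequency, which reflects initiation, and the fraction that flash, which reflects the pH response.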